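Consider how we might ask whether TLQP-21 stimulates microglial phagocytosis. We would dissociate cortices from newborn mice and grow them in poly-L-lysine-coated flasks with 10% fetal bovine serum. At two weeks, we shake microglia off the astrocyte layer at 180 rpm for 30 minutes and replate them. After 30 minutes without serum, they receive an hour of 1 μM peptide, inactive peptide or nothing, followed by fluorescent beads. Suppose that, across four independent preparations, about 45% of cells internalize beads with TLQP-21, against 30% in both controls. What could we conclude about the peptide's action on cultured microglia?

We would read this as TLQP-21 stimulating phagocytosis: the fraction of cells taking up beads rises by 15 percentage points, or half again, while the inactive peptide does nothing.

Because the cells came from mixed cultures, we might ask whether stray astrocytes could account for it. A short, gentle shake mainly releases loosely attached microglia, typically giving well over 90% purity, and every treatment draws on the same suspension. A few percent of contaminating cells could not supply 15 points even if all of them began swallowing beads. An indirect effect would require those few cells to activate their neighbours strongly within about an hour, which is a much less likely explanation. An hour is also too short for division to change the population appreciably.

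So the obvious reading holds. Given a consistent increase across the four preparations, we can conclude that an hour of 1 μM TLQP-21 raises the proportion of cultured neonatal microglia that phagocytose beads by about 1.5-fold, in a way that depends on the peptide's sequence.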